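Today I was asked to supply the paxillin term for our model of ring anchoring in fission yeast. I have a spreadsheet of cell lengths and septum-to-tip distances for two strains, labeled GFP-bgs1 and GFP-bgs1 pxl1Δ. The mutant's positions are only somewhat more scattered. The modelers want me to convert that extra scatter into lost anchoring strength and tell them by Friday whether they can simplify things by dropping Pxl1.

Septum positions in pxl1Δ look healthier when the cells carry GFP-Bgs1, because the fusion partly suppresses sliding and septation defects. The control is centered regardless, so subtracting it won't remove the rescue. If I fit this spreadsheet, I will probably give Pxl1 too little weight, and every prediction will inherit that error.

So I need both genotypes with and without the tag, otherwise matched and stained with Calcofluor White. From length L and nearest-tip distance d, I'll calculate 100 × (L/2 − d)/L and fit the untagged distributions. For the fraction above 10%, I'll also calculate (tagged mutant − tagged control) − (untagged mutant − untagged control), with a confidence interval across replicates. A negative answer indicates suppression.

Could I borrow a correction factor? No, the evidence rests on one construct, and ours may differ. Nor should I model the tag as extra Bgs1 activity, since that explanation is unproven.

On Friday I'll tell them to keep Pxl1 and label any provisional value as a probable underestimate from GFP-Bgs1 cells.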